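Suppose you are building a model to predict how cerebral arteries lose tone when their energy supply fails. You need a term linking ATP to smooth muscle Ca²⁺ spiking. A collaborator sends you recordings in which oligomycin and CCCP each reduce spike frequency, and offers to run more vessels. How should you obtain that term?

Most people would fit it to the oligomycin response. But oligomycin can also silence spikes through reactive oxygen species, while CCCP may act through depolarization, so your model could exaggerate ATP's importance.

Ask for both drugs and vehicle, with and without the mitochondrial antioxidant MitoTEMPO at 10 µM, plus measurements of total oxidants and superoxide. Compare inhibition, 1 − after/before, across those conditions. Keep whatever the antioxidant rescues out of your ATP term. Fit the remainder only once oxidants are controlled and ATP is measured. Laboratories differ on this effect, so test it in these arteries.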